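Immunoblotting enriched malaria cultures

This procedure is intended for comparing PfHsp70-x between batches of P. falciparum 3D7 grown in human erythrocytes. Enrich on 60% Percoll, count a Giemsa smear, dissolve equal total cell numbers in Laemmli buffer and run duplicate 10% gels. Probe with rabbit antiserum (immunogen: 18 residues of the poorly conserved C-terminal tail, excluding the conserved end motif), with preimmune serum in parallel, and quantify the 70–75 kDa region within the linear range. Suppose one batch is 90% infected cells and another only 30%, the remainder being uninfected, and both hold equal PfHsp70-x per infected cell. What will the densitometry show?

I start with what goes into each lane. Loading is by total cells, so for every hundred cells one lane receives ninety infected cells and the other thirty. Dissolving whole cells in Laemmli buffer retains PfHsp70-x from both the parasitophorous vacuole and the host compartment, so the amounts of target should differ threefold.

Could the red cells contribute to the band? They retain human Hsp70 and Hsc70, which would fall in the quantified region, and preimmune serum would not reveal cross-reactivity induced by immunisation. A similar host signal in both lanes would compress the ratio. To bring it down to twofold, though, I would need thirty units added to each lane, giving 120 against 60. Host protein would therefore have to give as much signal as all the PfHsp70-x in the weaker lane. That would be plausible with an antiserum against the whole protein or its conserved ATPase domain, but this one was raised against a short, divergent tail peptide that omits the shared end motif. I see little for it to recognise in human Hsp70, and a lane of uninfected cells would readily confirm that.

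I also wonder about haemoglobin, since the less enriched batch contains somewhat more. Its denatured chains are about 16 kDa and run at or near the front of a 10% gel, so at ordinary loads they should have little effect at 70–75 kDa.

I therefore expect the 90% batch to give about three times the background-subtracted signal of the 30% batch, with essentially nothing at that position on the preimmune blot. The difference reflects the number of infected cells loaded. Dividing the signals by 0.9 and 0.3, respectively, should give approximately equal PfHsp70-x per infected cell.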